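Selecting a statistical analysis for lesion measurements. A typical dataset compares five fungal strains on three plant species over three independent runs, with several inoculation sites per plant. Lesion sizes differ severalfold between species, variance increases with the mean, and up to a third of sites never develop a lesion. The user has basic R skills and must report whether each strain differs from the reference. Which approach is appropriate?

Use a two-part (hurdle) mixed model, analysing whether a lesion forms and then how large it grows if it does. This separates failed establishment from slower spread, whereas analysing log(size + 1) mixes them together.

Enter one row per site, give every plant a unique ID, make run a factor, and set the reference as the first strain level. With the glmmTMB and emmeans packages, the steps are as follows:

- Model lesion formation with `m1 <- glmmTMB(I(size > 0) ~ strain * species + run + (1|plant), family = binomial, data = d)`.
- Model size with `m2 <- glmmTMB(size ~ strain * species + run + (1|plant), family = Gamma(link = "log"), data = subset(d, size > 0))`. This accommodates the rising variance and compares strains proportionally across species.
- Compare strains with `emmeans(m2, trt.vs.ctrl ~ strain | species, type = "response")`, and repeat for m1. This gives Dunnett-style adjusted comparisons with the reference within each species.

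The plant term stops sites on one plant being counted as independent replicates. Run is fixed because three levels estimate a variance poorly. Plot each run separately, and add `(1|run:strain)` if strain effects vary between runs or each strain had one spore suspension per run. Check residuals with DHARMa.

For each strain and species, report the percentage of sites infected and the size ratio to the reference, with 95% confidence intervals and adjusted P values. State that sizes refer only to successful infections, and remember that a nonsignificant difference does not establish equivalence.

If the Gamma model fits poorly, use lmer on log size for the positive lesions, which usually gives similar conclusions. If a group has 0% or 100% infection, the binomial estimates can become enormous, so use a penalised fit such as bglmer with priors on the fixed effects. For a simpler measure of overall disease, average all sites, including zeros, per strain, species and run, then analyse the logged means (provided all are positive) with run as a block.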